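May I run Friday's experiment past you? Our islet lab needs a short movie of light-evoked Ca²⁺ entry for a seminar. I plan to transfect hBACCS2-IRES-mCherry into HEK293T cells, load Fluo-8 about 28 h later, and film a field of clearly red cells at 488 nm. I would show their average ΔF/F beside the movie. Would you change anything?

Your plan is fine. Choosing cells by redness backfires in the β-cell line HIT-T15, where higher hBACCS2 expression gives smaller responses and usable Orai is limiting. That line calls for ORAI1 on the same transcript.

Your movie uses HEK293T, however. Nearly all of those cells respond to the actuator alone, and extra ORAI1 adds nothing, so channel supply is not holding them back. Transfect the plasmid you have on Thursday, load the dye in the dark on Friday, and film your clearly red field as planned.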